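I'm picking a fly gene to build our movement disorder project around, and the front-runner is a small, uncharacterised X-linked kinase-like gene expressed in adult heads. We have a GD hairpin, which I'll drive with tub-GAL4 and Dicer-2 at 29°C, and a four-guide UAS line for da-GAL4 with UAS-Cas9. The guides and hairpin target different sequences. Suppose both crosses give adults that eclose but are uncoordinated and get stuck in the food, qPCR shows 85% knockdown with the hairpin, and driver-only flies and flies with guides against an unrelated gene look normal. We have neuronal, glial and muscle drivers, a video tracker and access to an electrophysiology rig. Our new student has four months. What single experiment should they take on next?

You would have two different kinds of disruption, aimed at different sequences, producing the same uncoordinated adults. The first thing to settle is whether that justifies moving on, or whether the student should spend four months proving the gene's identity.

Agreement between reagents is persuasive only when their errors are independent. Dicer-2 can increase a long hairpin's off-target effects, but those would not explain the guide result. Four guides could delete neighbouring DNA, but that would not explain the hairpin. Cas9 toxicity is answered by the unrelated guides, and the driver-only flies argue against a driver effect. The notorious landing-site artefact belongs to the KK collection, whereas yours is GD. That leaves no obvious single artefact to explain both results, but what about one for each? Agreement counts for a lot when the phenotype is rare and distinctive. Poor coordination is among the commonest ways for a fly to be unwell, and you are exposing every tissue to either boosted RNAi or repeated cutting. Harmless guides against another gene say nothing about where these four cut.

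The facts can't give the odds of such a coincidence. They do show that the gene's role is unconfirmed, and a whole project would depend on it. An inherited deletion tests that role directly, and you already own the guides to make one.

Have the student generate germline nulls, using nos-GAL4 with UAS-Cas9, and test hemizygous males for the same defect at the same temperature. Take two precautions: sequence two independent alleles that disrupt the coding region, and compare them with controls of matched background. Matching defects would justify moving on to tissues. Normal movement would call for running the reagents in the null, where a persisting defect indicates an artefact and protection suggests compensation. I am confident that this is the best use of four months, and I would not commit to the gene before the result.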